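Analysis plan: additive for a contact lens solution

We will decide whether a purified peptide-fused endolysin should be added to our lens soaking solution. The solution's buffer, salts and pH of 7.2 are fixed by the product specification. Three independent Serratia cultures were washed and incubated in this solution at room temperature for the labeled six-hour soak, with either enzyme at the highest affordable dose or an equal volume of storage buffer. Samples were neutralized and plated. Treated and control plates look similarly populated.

Calculate log10(control CFU/treated CFU) at six hours for each culture, and reject the additive if the mean falls below our preset threshold of one log. Check that controls stayed viable, and report all three values.

Comparing other buffers and pH values matters when a negative comes from an arbitrarily chosen screening buffer, which can conceal killing. Here the cells were exposed in the required formulation for the required time, so activity elsewhere would not change the decision. No further screen is planned. Any rejection will apply to this lens solution only.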